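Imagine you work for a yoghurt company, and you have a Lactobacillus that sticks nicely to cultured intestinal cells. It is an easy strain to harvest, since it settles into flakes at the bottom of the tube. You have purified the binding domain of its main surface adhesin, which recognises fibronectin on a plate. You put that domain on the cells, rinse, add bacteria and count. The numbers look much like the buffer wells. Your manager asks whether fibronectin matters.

You can't answer yet. Remember those flakes? If this adhesin sticks to itself, your domain could be covering fibronectin and offering the bacteria a fresh handle. Leaving out zinc is no guarantee against that.

So borrow a fibronectin-binding domain from a different adhesin, and check that it competes for the site. Run it beside buffer, your original domain and a nonbinding relative, with the proteins equimolar. Count bacteria, and count how many sit in clusters. If only the borrowed domain inhibits, shared ligands are likely. Extra clusters with yours suggest bridging. That idea is tentative and comes from staphylococci, so see whether your immobilised domain catches only adhesin-bearing cells.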